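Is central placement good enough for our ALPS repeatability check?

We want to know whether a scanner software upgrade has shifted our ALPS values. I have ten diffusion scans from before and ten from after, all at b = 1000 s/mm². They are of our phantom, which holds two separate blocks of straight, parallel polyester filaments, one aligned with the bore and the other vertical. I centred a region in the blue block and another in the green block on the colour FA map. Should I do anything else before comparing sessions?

Your placement is fine. The time to distrust a colour FA map is when a voxel might contain a second fibre population running left to right. That happens beside the ventricles in a brain, where such fibres add to Dxx and lift the index while the voxel stays blue or green. There you would hide voxels with a middle-to-smallest eigenvalue ratio over roughly 1.8 before choosing regions.

Your filaments, though, lie parallel within separate blocks, along z in one and y in the other. Nothing runs along x, and the blocks share no voxels, so there are no crossings to screen out.

Keep the central regions, stay away from edges and air bubbles, and use the same size and location throughout. For each scan, add the two blocks' Dxx values and divide by the sum of Dyy in the blue block and Dzz in the green block. Then estimate the mean change across the upgrade, with a confidence interval, and judge it against the scatter among repeats. Check that phantom alignment and temperature were comparable before attributing any shift to the software.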